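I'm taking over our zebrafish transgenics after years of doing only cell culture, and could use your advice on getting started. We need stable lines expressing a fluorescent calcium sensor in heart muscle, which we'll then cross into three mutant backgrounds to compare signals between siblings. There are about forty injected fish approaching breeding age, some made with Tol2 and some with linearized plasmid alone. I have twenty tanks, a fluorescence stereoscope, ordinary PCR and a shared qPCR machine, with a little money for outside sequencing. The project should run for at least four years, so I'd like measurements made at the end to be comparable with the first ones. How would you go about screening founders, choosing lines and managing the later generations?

Aim for two independent, single-insertion lines, then use the better one for all three mutants.

1. Outcross the Tol2 fish first, since plasmid alone transmits less often and tends to form arrays that silence. Screen about 100 embryos per fish at 2 to 3 days, holding parents separately until scored. Even one glowing heart counts, because founder germlines are mosaic.

2. Raise 20 to 30 positives from each of four founders. F1 siblings can carry different insertions, so start each line from one fish.

3. Outcross F1s and look for 50% positive offspring with uniform brightness. Substantially more suggests multiple insertions and calls for another outcross. Confirm copy number by qPCR, which catches linked copies.

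4. Choose moderate expression with clear calcium transients, normal heart rate and no edema, since sensors buffer calcium. Locate insertions by inverse PCR and Sanger sequencing, avoiding linkage to your mutations.

5. Freeze sperm early and outcross yearly to the same wild-type strain. Allow four tanks for sensor lines, nine for mutants and seven for wild types and juveniles.

6. Cross mutant heterozygotes with only one parent carrying the sensor, so every imaged sibling has one copy. Image blind and genotype afterward.

Keep age, temperature, anesthesia and imaging settings fixed, and measure each generation against a fluorescent standard. If expression drifts, recover the line from frozen sperm.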